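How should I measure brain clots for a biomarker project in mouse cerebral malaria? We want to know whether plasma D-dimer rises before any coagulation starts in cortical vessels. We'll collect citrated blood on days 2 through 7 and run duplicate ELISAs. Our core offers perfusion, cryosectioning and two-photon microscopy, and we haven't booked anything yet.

**Best answer**

Your claim depends on finding nothing at early times, so ask whether preparation throws anything out. Removing apparent background can remove a whole category of real signal. In bacterial sequencing surveys, discarding reads from a related, "off-target" gene undercounts the species that mostly yield those reads.

Your background is blood, and this model's first coagula travel in it and soon dissolve. Perfusion would probably clear them, dating clotting late and giving D-dimer a false head start.

Book the microscope, and avoid heparin. Inject 100 µL of fluorescent fibrinogen (1.5 mg/mL) intravenously two days and one day ahead. Record through thinned skull for 15–45 minutes, starting at your earliest time point and including uninfected mice. Compare the D-dimer rise with the first bright aggregates in unperfused vessels, counting the moving ones too.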